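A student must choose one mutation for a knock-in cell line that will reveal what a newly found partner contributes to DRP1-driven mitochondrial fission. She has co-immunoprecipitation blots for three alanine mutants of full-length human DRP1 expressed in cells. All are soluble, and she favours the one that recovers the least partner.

1. Why might her choice mislead?

The substitution could increase inhibitory phosphorylation at S637. She might then blame the missing partner for effects of switching DRP1 off.

2. What should precede editing?

She should confirm isoform numbering, test each mutant with and without S637A, and quantify partner and phospho-S637 per precipitated DRP1. Singles are compared with wild type, and doubles with S637A alone.

3. Which mutation should she choose?

She wants one that folds, leaves phosphorylation unchanged and loses binding on both backgrounds. Raised phosphorylation with restored binding in the double suggests regulation and disqualifies it.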